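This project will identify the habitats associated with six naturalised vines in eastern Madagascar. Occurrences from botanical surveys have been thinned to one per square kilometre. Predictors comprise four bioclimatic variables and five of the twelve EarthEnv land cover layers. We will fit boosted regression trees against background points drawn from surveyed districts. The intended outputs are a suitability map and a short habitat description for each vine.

Habitat descriptions will depend on a prior check of classification certainty. EarthEnv scores combine information about cover with the level of agreement among contributing maps. Conflicting labels dilute the leading class, so reading the curves directly could turn an association with badly mapped terrain into apparent avoidance of most vegetation.

Screening. A single species-by-class table will record whether each important response rises or falls. We will flag vines for which dissimilar classes decline and none increases.

Primary check. Each cell will receive the value C = max(p1, ..., p11), where the p values are the scores of all eleven classes other than open water, whether modelled or not. Every suitability map will be paired with the map of C. We will compare the median and spread of C between presences and background, without imposing a threshold, since none is established. Humid, mountainous districts will be examined separately because cloud and relief often degrade classification.

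Reporting rule. Where presences have high C and a plausible class has a positive effect, we will describe that association. Where suitability concentrates at low C, we will state only that the vine is predicted in areas of uncertain land cover. We will make no statement about avoidance or edge preference.

Follow-up. Survey notes and independent fine-resolution imagery will be used to distinguish true mosaics, vegetation that matches no category, and mapping mistakes. Diversity metrics derived from EarthEnv are excluded because all three raise them. The likely magnitude of the bias is unknown, and some edge associations may prove real.

Sensitivity. Each vine will be refitted twice, once on climate only and once on climate plus canopy height and productivity. We will compare suitable area, spatial overlap and AUC. The benefit of these replacements is unproven, and satellite productivity may partly duplicate climate. Neither AUC nor relative influence will count as evidence that a predictor represents habitat.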